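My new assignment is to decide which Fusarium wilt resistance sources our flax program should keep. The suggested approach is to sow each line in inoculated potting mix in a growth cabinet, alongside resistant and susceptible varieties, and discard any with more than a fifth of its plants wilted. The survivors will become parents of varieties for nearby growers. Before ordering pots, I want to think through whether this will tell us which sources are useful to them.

I need outdoor verdicts before discarding anything. In wheat bunt, prolonged chilling and greenhouse growth possibly weaken certain genes. Those genes fail indoors yet pass outside, while the controls look normal and scores correlate well. Flax may differ, so I will check.

I will grow the lines and the susceptible variety in the cabinet and our wilt nursery, with one inoculum batch and similar plant numbers, then compare pass or fail for each. For cabinet-only failures, my tentative choice is to keep them, combine them with other effective sources and sow a second field season.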